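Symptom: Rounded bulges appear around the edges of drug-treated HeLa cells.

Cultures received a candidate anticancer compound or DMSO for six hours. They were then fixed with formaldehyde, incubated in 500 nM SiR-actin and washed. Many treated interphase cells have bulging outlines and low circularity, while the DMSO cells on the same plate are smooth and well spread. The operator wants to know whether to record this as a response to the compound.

Likely cause: The compound is making the cells bleb, and the result should be recorded that way.

Reasoning: SiR-actin can itself cause blebbing when it is loaded into live HeLa cells, even at 100 nM for six hours, or within an hour alongside verapamil. That is the reason to prefer SiR-XActin for live shape measurements. The effect needs a living, contractile cortex. Here, formaldehyde came before the stain, so the probe could only label bulges that already existed. The smooth DMSO cells also argue against a general handling fault.

Action: Retain SiR-actin and quantify the response in the normal way.

1. Define a blebbing cell before scoring, and hide the well identities from the scorer.
2. Count the fraction of interphase cells with blebs in each well.
3. Calculate 4π × area / perimeter² using the same outlining settings everywhere.
4. Compare treated and DMSO wells across independent plates, and add a dose series.

Blebbing alone does not identify the mechanism. Use a cell death marker if you need to know whether it reflects apoptosis.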